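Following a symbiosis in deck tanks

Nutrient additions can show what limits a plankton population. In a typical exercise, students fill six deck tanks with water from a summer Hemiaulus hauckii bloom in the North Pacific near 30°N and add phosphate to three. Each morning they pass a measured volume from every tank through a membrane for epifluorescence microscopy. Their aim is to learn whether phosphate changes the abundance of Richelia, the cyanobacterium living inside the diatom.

Use these membranes to count the diatoms. In such blooms Richelia may glow only red, like chloroplasts, and vanish on a membrane even when almost every host is occupied.

At each sampling, gently concentrate living chains from every tank onto glass. Count the cells, lightly crush them under a coverslip, and view the dispersed contents with optics that pass red fluorescence. Accept any trichome with a terminal heterocyst, whatever its colour. For each tank, multiply mean heterocysts per scored host, including empty hosts, by hosts per litre to obtain heterocysts per litre.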